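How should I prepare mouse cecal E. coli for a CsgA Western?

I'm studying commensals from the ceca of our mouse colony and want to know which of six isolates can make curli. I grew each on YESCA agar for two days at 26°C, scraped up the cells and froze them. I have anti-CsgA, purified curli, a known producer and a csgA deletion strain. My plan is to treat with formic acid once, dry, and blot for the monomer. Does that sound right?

Yes, that should work. A single treatment becomes unreliable when curli is embedded in intestinal tissue. There the fibers can remain in the gel well and give a false negative, which is why tissue gets three rounds of 90% formic acid, freezing and lyophilization. Your samples are cells scraped from agar. They contain no tissue, wherever the strains first lived, and one round usually suffices for cultured bacteria.

1. Resuspend the cells in buffer and measure the optical density, breaking up clumps as well as you can. Pellet an equal amount of each isolate and of both control strains.
2. In a fume hood, thoroughly disperse each pellet in 90% formic acid. About 100 µL is enough for a small pellet. The acid is needed because SDS alone does not take curli apart.
3. Dry the samples completely in an acid-compatible vacuum concentrator, or freeze and lyophilize them. Treat some purified curli in the same way.
4. Dissolve each residue in 1× SDS sample buffer. If the blue dye turns yellow, acid remains and should be neutralized before loading.
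5. Spin briefly and promptly run equal volumes on a 12% gel with a 5% stacking layer. A matching aliquot without acid is useful, because a band that depends on acid indicates polymerized CsgA.
6. Transfer, probe with your antibody, and look at about 15–17 kDa. You may also see a dimer at roughly twice that size.

Provided that the known producer gives a band and the deletion strain does not, score the isolates in the ordinary way. An acid-dependent band indicates curli, and a blank lane means that none was detected under these growth conditions. There is no reason to spend three days on repeated treatments. Just describe the result as curli production on YESCA at 26°C, since expression varies with temperature and medium and may differ inside a mouse.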